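A detector that infers perceptual switches from optokinetic nystagmus (OKN) can correlate near 0.9 with reference counts and still distort switch rates. In young adults viewing moving-dot binocular rivalry and its on-screen replay, at least one such detector overcounts slow switchers and undercounts fast ones, compressing the differences between people. Validating by correlation and switch timing alone misses this. The size of the bias isn't established, so measure it in your own setup.

One possible explanation is that false detections arrive at a steady rate while a fixed fraction of real switches is missed. Noisy key-press counts could also flatten the relation, though they would not explain bias against physical reversals. Don't assume that brief percepts are selectively lost: this detector catches reported switches no less often next to brief percepts than next to long ones.

Before comparing people or groups, check agreement.

1. Record OKN during reported rivalry and during replay with known reversals, covering slow and fast rates in every group. Count reference switches only between different exclusive percepts, placing each midway through any mixed period.
2. Plot OKN rates against each reference, with the identity line. Compression puts slow rates above the line and fast rates below it.
3. Match individual events, allowing for chance matches. The 1.5 seconds before a key press is a workable window, but place yours from your own lags. Check whether misses cluster among closely spaced switches before blaming smoothing.
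4. Compare hits, false detections, blinks and tracking loss between groups.

Don't count on a fitted correction to recover true rates, and always report the raw ones.

This detector uses a 750 ms window, thresholds of ±0.85 on the cosine of gaze-movement direction and a 500 ms minimum percept, so anything briefer is dropped by design. Whether the bias extends to other detectors, other populations or rivalry without report isn't established, so run the check whatever your setup.

Switch-locked pupil responses look very similar whether aligned to OKN, key presses or physical reversals, apart from a time shift. For that work, confirm alignment with reference switches and use one detector throughout.

For rates, let the plots decide. If points follow the identity line, there is no sign of this bias. If all groups share one flattened line, in both slope and offset, against each reference, report their difference as a probable underestimate. Flattening against key presses alone could be reporting noise. If errors differ between groups, or you have no calibration, the gap could be too small, too large or spurious, so confirm it with another measure.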